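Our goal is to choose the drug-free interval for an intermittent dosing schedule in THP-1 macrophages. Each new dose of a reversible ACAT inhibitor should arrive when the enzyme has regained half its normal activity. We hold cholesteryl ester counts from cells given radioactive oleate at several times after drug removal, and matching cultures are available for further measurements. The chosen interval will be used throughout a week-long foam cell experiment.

First, remeasure recovery with cholesterol held in fixed excess. Solubilize cultures from each time in CHAPS, dilute elevenfold into taurocholate/phosphatidylcholine micelles prepared with 1.8 mM cholesterol, and quantify ester formation from radioactive oleoyl-CoA. Verify that samples taken before drug removal remain inhibited. Set the interval where activity per milligram of protein reaches 50% of time-matched vehicle.

The existing counts will not determine the schedule. Substrate accumulates around blocked ACAT and drives a surge of esterification upon release, so those counts would cross halfway too early and make the interval too short.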